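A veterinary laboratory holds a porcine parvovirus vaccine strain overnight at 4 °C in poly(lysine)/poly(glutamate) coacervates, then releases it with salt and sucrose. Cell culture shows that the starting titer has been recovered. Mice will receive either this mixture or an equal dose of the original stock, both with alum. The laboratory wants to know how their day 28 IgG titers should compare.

Infectivity requires usable receptor-binding sites, whereas IgG depends on exposed epitopes and adjuvant action. Release removes no polymer, so the syringe contains charged chains that could cover epitopes or compete for alum while sparing infectivity. Equal titers therefore need not yield equal IgG.

Predict less IgG from recovered virus, even unheated, and count poly(lysine) as likely interference despite its adjuvant reputation. Thus R = (geometric mean IgG titer, recovered) / (geometric mean IgG titer, free) should fall below 1. Evidence is narrow and the mechanism unproven, so estimate R in a dose-matched, unheated pilot.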